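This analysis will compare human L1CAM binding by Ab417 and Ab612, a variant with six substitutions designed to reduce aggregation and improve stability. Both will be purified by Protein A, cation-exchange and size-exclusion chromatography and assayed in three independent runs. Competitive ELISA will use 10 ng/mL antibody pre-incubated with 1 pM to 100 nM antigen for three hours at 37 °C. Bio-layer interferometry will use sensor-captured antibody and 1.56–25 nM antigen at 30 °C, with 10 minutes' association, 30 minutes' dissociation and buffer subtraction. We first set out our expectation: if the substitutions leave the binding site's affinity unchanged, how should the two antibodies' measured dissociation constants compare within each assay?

I'll follow the antibody from the column onward, asking whether the less stable Ab417 could look different despite an identical binding site. Protein A captures Fc-bearing material, then cation exchange and size exclusion remove most aggregates and fragments, so both preparations should start largely monomeric. Three hours at 37 °C is mild for an IgG, and reaggregation at 10 ng/mL is unlikely.

In the ELISA, that concentration is about 67 pM antibody, or 130 pM sites. Some may be inactive or stick to the tube, but normalizing to the antigen-free signal largely cancels this. If the dissociation constant is near or below the site concentration, antigen depletion matters, yet even a 10% difference in active antibody would shift the midpoint by no more than about 10%.

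On the sensor, inactive antibody lowers the response amplitude, while the rates come from molecules that still bind, with antigen setting the concentration. Mimicking a severalfold affinity difference would take gross deterioration, which I don't expect after this purification.

So I expect matching dissociation constants within each assay, with an Ab612/Ab417 ratio near one and scatter of up to roughly twofold. The ELISA and interferometry values need not match each other, because temperature and format differ.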